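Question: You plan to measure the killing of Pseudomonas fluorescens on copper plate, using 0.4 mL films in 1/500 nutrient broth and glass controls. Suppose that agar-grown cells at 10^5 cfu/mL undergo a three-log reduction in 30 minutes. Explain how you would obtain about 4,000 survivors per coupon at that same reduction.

Model answer: The lethal agent comes from a bulk solid, so the amount dissolved at any moment is not the total available. Where losses are continually made good, a larger population need not be better protected.

The plate is probably such a source. Counting on cells to mop up its copper would lead me to raise the inoculum too little and miss the target.

Agar-grown E. coli can show nearly the same log reduction from 10^5 to 10^9 cfu/mL, although results vary between laboratories, and for Pseudomonas this is only a suspicion. I would provisionally choose 10^7 cfu/mL, since 10^7 × 0.4 × 10^−3 = 4,000. I would retain the contact time and agar pre-culture, as liquid growth makes E. coli harder to kill. I would then test 10^5, 10^7 and 10^9 simultaneously with three independent cultures, regress reduction on log density, and see whether the slope's confidence interval excludes an important change.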